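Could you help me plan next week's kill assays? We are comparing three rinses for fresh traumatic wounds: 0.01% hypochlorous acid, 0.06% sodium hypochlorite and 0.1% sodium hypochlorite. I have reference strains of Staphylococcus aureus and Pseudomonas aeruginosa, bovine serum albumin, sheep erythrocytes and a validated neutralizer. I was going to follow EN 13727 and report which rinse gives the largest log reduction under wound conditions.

Your most important choice is what surrounds the bacteria when the chlorine arrives. Exudate carries peptides, which probably use up chlorine faster than intact albumin does. The clean load can therefore flatter these rinses by several logs, while the erythrocytes in the dirty load can make them look too weak. Keep both as comparators, but base your ranking on this arm.

1. Suspend each strain in sterile broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2) instead of standard diluent.
2. Combine 1 mL with 1 mL of 3 g/L albumin and wait two minutes.
3. Add 8 mL of rinse, bringing peptone to 2 g/L and albumin to 0.3 g/L.
4. Neutralize aliquots after 1, 5 and 15 minutes to separate delayed killing from failure.

Your weakest rinse may lose most of its activity. The match to acute exudate rests on little evidence, so try to include sterile-filtered acute exudate in place of the albumin, using bacteria in standard diluent for those tubes.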